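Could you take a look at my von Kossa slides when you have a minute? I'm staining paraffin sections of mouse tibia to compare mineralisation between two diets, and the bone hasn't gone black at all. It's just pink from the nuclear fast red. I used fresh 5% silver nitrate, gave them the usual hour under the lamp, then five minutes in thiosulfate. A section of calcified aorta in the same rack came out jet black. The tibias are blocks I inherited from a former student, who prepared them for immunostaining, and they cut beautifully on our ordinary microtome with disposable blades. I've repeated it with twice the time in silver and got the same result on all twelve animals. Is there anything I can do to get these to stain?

These tibias were almost certainly decalcified, which is routine before paraffin immunostaining and explains why they cut so easily. Von Kossa detects the phosphate in mineral, so nothing will make them stain now. Your black aorta shows that the method works. Check the student's records for EDTA or acid, or X-ray a block.

Look for untreated bones from the same animals, perhaps the opposite legs. Micro-CT would give you mineral density, and ashing would give mineral content. For new samples, fix in neutral buffered formalin for 24 to 48 hours, store in 70% ethanol and skip decalcification. Embed in methyl methacrylate and cut with a tungsten carbide knife, or use tape-supported cryosections.

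Your existing blocks can still show trabecular architecture with H&E, and osteoclasts with TRAP if EDTA was used.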